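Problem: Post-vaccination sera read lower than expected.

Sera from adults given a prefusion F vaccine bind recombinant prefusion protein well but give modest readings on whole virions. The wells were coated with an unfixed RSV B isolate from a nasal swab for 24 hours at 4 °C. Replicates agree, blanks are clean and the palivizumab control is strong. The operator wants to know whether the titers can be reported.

Likely cause: Refrigeration may have depleted prefusion F. Many clinical isolates keep better at 20 °C than at 4 °C, and palivizumab hides the loss because it recognizes F in either shape.

Remedy: Withhold the titers. Coat a fresh aliquot at 20 °C, starting with one to two hours, and rerun the sera immediately. Do not rely on rewarming old plates. To check the diagnosis, probe fresh and refrigerated coats with prefusion-specific AM22 and palivizumab. Lower AM22 binding with steady palivizumab binding indicates prefusion loss. Reserve cold coating for isolates shown to tolerate it.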